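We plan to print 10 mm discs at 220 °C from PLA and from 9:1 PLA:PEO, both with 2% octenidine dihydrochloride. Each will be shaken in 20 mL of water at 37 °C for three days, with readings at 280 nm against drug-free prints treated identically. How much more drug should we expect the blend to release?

Leached polymer adding to the absorbance is the usual concern, but your drug-free prints cover that. I would look instead at the harsh step between weighing the compound and asking it to dissolve. Processing can change a substance's solubility, and when a liquid can accept very little, every carrier seems to release equally little.

Here water suits the salt you buy, but the discs will contain whatever leaves the nozzle. Expect under about 1% from both, which would wrongly suggest that PEO does nothing.

At about 220 °C, octenidine dihydrochloride can become poorly water-soluble while staying antimicrobial, possibly because it loses HCl. In 2 wt% Tween 20, you can expect nearly complete release from the blend and about a tenth from PLA, though the evidence is limited. Start with that medium, made from 20 g of Tween 20 and 980 g of water. Heat some drug at 220 °C for five minutes, adding any extrusion step, and measure its solubility in the medium at 37 °C. Keep your 20 mL only if it can dissolve three times a disc's load. Run water and a culture medium alongside, with standards and blanks in each, since surfactant probably overstates delivery to a wound.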